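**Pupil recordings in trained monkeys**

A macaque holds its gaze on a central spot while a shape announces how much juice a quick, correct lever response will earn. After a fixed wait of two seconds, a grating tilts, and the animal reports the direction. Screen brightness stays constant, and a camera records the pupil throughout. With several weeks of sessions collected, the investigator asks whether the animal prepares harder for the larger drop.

The usual summary, mean size relative to a pre-cue baseline, can miss a real difference. Effort recruited just before the tilt has little time to enlarge a sluggish pupil, although it already alters the rate of dilation. Therefore, fit pupil = a + b × time to each condition's cleaned average, from roughly −700 to +300 ms around the tilt, and compare b between juice amounts. This window rests on limited human evidence, and monkey pupils may respond sooner. Before comparing conditions, use the pooled trace to locate the final rise and exclude any response to the tilt.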